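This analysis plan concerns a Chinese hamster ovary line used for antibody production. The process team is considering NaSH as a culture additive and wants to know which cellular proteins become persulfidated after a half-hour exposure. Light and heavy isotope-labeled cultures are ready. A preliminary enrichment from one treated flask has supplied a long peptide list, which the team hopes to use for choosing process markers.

A hasty report would call that list NaSH targets, although untreated cells also yield many enriched peptides. Half an hour of sulfide can leave practically every measured site unchanged, even in cells where polysulfide or several hours of a slow donor raises the majority.

The evidence for this is narrow, and findings vary between laboratories. In some cell types, 1 to 24 hours with sulfide salts clearly increases total persulfidation, and explanations for the contrast have not been tested. Our first task is therefore a pilot in the production line, comparing NaSH with vehicle and, as a positive control, Na₂S₄ with vehicle. Both donors will start at 200 μM for 30 minutes.

Cultures will be quenched with trichloroacetic acid and labeled with iodoacetyl-biotin in denaturant. Light and heavy samples will be combined and digested, and an input aliquot will be reserved. After streptavidin capture, peptides will be released with TCEP and alkylated with iodoacetamide. Bead-retained peptides carrying both chemical labels will be counted as a check on disulfide-linked false positives, with roughly 1-2% expected.

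The normalized ratio will equal the eluate ratio divided by the median ratio of cysteine-free input peptides. Using the eluate median would cancel a broad response. Eluted peptides without cysteine will be removed. Four replicates will include label swaps, and a site must be quantified in three. An increase requires at least 1.3-fold and p ≤ 0.05 by one-sample t-test on log ratios. Isolated hits will count as possible noise unless they pass multiple-testing correction.

If NaSH shifts the distribution, marker selection will proceed. If neither donor does, we will review reagents, capture and normalization. If only Na₂S₄ does, we will report no detectable NaSH induction, assay total persulfidation in matched cultures, and pilot other doses and times. The report will note that scarce proteins and other effects of the additive could be missed.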